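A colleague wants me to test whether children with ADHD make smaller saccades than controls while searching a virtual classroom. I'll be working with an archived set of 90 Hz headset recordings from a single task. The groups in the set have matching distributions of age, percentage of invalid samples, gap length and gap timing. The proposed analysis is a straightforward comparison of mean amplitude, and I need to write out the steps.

Saccades, ADHD and a headset search task make me think about tracking quality. When one group loses more samples in such data, a significant amplitude difference can become inconclusive after loss is added to the model. Typical losses of about 1% are enough, and passing an exclusion rule is no protection. With that imbalance I would owe readers both an adjusted and an unadjusted fit.

Here, though, the groups match in how much is missing, how long the gaps last and when they fall. That tells me much more than a statement that everyone passed quality control. Neither group is more exposed to gaps. There is also only one task, so the match can't be an average hiding opposite imbalances in different tasks. The ordinary comparison is appropriate.

First, I'll apply the same saccade detection settings to every recording, with the same rule for events that touch a gap. I'll look over some traces without their group labels to confirm that the detected events are sensible.

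Second, I'll calculate a mean amplitude in degrees for each child. Children are my independent units, so a child with many saccades still contributes one value.

Third, I'll plot those means by group and check the spread and any extreme values, going back to the trace if something looks like a processing error.

Fourth, I'll subtract the control mean from the ADHD mean. The standard error is √(s₁²/n₁ + s₂²/n₂), where s is the standard deviation of the children's means and n is the number of children in each group. I'll use Welch's degrees of freedom for the test and the 95% interval.

Finally, I'll describe the amount and pattern of loss in both groups in the methods, so readers can see they are comparable. I'll tell my colleague we're going ahead with the unadjusted analysis as proposed.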